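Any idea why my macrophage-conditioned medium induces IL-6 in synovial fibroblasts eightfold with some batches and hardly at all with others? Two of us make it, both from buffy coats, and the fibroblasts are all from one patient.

Donor variation between buffy coats is my first bet, since macrophage TNF and IL-1 output varies widely and these largely drive fibroblast IL-6. A difference between your two techniques comes a close second.

Sort past batches by maker, donor and reagent lot, then test saved strong and weak batches on one fibroblast plate, with 1 ng/mL IL-1β as a positive control. Measure TNF, IL-1β and IL-6 in the media too, because macrophage IL-6 can pass for a fibroblast response in an ELISA.

1. If potency follows cytokine content and you both make weak batches, suspect the donors or the age of the blood. Process buffy coats at a consistent time, ideally within 24 hours, and pool medium from at least four donors.
2. If potency follows the maker, split one buffy coat and work side by side. Compare monocyte purity, final cell density, medium volume and especially timing, since washing after overnight stimulation can discard most of the TNF and IL-1β. Agree on one protocol that captures this early release, with shared serum, M-CSF and stimulus lots.
3. If potency doesn't follow cytokine content and you use LPS, uneven carryover may be stimulating the fibroblasts directly. Check by pretreating them with TAK-242, then standardise the washes and include a cell-free stimulus control.
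4. If older or repeatedly thawed batches are the weak ones, blame storage. Spin the medium clear and keep single-use aliquots at −80 °C.
5. If the batches behave alike on one plate, the variation probably came from the fibroblasts. Even one patient's cells change with passage and confluence, so use banked cells at about passages 4 to 7. Check absolute IL-6 values, as a raised baseline can erase a fold change.

For the next experiments, I'd make one large pool, titrate it at 10, 25 and 50%, and use a dose below the plateau. If that still varies too much, recombinant TNF plus IL-1β, matched to levels in the first 24 hours of stimulation, gives a steadier stimulus, with key findings confirmed in conditioned medium.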